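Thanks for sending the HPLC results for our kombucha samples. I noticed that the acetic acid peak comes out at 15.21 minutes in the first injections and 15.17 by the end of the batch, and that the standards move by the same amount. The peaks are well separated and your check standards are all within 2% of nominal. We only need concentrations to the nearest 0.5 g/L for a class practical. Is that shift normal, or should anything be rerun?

That shift is normal, and nothing needs rerunning. It amounts to 0.04 minutes, or about 0.3%, and small changes in column temperature or mobile phase commonly cause that much drift over a batch.

The standards moved with the samples and the peaks are well separated, so the acetic acid identification is secure. Concentration comes from peak area, and the check standards show that the calibration held. Even at 10 g/L, a 2% error is only 0.2 g/L, within the precision you need.

Go ahead and use the results, rounded to the nearest 0.5 g/L. The drift also makes a handy example for the class of why we run standards alongside samples.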